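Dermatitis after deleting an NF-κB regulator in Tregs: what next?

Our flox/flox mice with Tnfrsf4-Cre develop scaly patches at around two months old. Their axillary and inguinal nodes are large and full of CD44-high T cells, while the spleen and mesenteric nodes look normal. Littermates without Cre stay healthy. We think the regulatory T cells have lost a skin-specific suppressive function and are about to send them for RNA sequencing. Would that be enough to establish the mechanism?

Accepted answer: No, because you haven't yet shown that the disease starts in T cells. Tnfrsf4-Cre, also called OX40-Cre, hits a large share of normal epidermis and hair follicles. Damaged skin then activates T cells regardless of their genotype, so sequencing may only describe a reaction. Enlargement confined to skin-draining nodes is a reason to suspect exactly this.

The decisive experiment is a marrow swap. Put mutant marrow into irradiated, congenically marked, Cre-negative mice, with Cre-positive, target-wild-type marrow as the control. Separately, put wild-type marrow into mutants and controls. Confirm chimerism at eight to twelve weeks and keep scoring lesions. T cell-driven disease should follow the donor, and epidermal disease the host. Surviving host Tregs can suppress disease, so consider Rag-deficient recipients.

You can also cross your line onto a Rag-deficient background. If lesions still appear, even slowly, T cells aren't required.

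The skin activity is documented for only one floxed gene plus reporters, so check deletion in your own sorted keratinocytes. A deleted band in tail DNA needn't mean germline loss, which you can test in sorted B cells.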